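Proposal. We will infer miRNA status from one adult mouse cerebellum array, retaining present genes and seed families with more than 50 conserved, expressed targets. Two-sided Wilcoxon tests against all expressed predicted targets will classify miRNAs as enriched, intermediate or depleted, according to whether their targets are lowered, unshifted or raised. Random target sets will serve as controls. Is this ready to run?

Review. The classification gives opposite shifts opposite meanings, although the process behind it only pushes downwards. Where such a process has faded to nothing, reducing its agent further cannot lift the readout.

Many of your "intermediate" miRNAs have probably reached that point, so "depleted" would claim a deficit relative to families that may be just as rare. Random sets won't expose this, because a real upward shift could arise from shared gene properties. Raised sets do tend to have long, GC-poor 3′UTRs, though causation is unproven.

Please revise first. In one profile, lowered targets suggest abundance, but miRNAs with raised targets are not detectably scarcer than those with unshifted targets. Make the tests one-sided for lowering, and treat the hits as candidates. Report 3′UTR length and GC content for all three groups, and merge "intermediate" and "depleted" into "no detected repression".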